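Simulated digestion is meant to show how much drug a lipid formulation keeps in the gut's watery contents. With some formulations, that amount collapses minutes after enzyme is added and later climbs partway back. An endpoint sample makes the loss look small.

Precursor analysis is meant to identify how bacteria make a pigment. Homogentisate, which gives rise to brown pyomelanin, can peak as colour appears and then dwindle, probably by oxidation, so mature cultures may test negative. Both assays must coincide with a passing event.

**Worked case**

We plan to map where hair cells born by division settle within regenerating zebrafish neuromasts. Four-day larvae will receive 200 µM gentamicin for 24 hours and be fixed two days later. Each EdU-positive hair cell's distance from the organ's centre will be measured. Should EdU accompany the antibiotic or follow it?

The stimulus is prolonged, which allows a fast response to wane before the stimulus ends. DNA synthesis is the counterpart of the concentration dip and the pigment precursor, with a known peak about 12 to 21 hours after acute injury. A later label might therefore map mostly routine growth.

EdU should accompany the antibiotic. Limited evidence suggests that starting at washout can forfeit all the extra labelling, probably because precursors have left S phase. Here only the label moves earlier, since marked cells still need time to mature. Apply 500 µM EdU with the gentamicin, include EdU-only siblings, and map after a 48-hour chase in plain medium.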